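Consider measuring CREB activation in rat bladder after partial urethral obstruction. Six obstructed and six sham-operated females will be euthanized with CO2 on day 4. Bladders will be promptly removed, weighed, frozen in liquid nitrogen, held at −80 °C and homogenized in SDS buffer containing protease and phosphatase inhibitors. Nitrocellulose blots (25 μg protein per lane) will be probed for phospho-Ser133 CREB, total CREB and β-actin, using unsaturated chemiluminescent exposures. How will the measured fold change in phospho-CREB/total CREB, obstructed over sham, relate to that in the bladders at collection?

I first ask whether phosphate could be lost after freezing. At −80 °C, phosphatases are effectively stopped, and on thawing they meet denaturing SDS and inhibitors. Equal fractional losses would cancel in the fold change, so erasing a rise would require substantial, preferential loss from obstructed samples. Their thicker walls hardly make that likely if they go into buffer still frozen.

CO2 also causes acidosis and stress signalling, and excision and weighing add brief ischaemia. These can shift Ser133 phosphorylation, but any CO2 effect is already present at collection, and prompt, matched handling leaves little time for further divergence.

Then I consider the blot. Hypertrophy and oedema can change what 25 μg of protein contains, including its actin, but dilution of CREB cancels in the phospho/total ratio. The phospho antibody may also recognize ATF1, which runs lower and can be excluded. Nitrocellulose should retain both CREB forms similarly, and antibody efficiencies cancel between groups on the same unsaturated blot.

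I expect the measured fold change to approximate that in the bladders at collection, in both direction and size, within ordinary western blot precision. It will be a whole-bladder average across muscle, urothelium and other cells.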